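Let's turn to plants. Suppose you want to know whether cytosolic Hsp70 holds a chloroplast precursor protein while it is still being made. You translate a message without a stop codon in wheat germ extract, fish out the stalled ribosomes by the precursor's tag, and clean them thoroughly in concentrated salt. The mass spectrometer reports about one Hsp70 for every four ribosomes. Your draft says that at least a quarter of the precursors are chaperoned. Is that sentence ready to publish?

The words "at least" assume that washing only takes binding away. But salt can also pull the ribosome apart, leaving your precursor on the large subunit. Protein segments that used to grip the small subunit may now dangle, and Hsp70 likes dangling polypeptide. Your entire quarter could be sitting there.

So ask three questions. First, what particle do you have? Divide each protein's iBAQ, a proxy for molar amount, by the average for the 60S proteins. A precursor near one, little 40S and some eIF6 tell you that the interface is bare.

Second, does length matter? Make short and long chains the same way. Real clients generally gain and lose sites as they grow, whereas the ribosome stays the same.

Third, and most important, what does Hsp70 touch? Crosslink the sample and search for partners among everything present, making sure the precursor links to something. Precursor contacts and changing occupancy support binding. Purely ribosomal contacts and steady occupancy suggest background, leaving engagement in the plant an open question.

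This explanation rests on narrow evidence from human ribosomes, so in wheat you must test it.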